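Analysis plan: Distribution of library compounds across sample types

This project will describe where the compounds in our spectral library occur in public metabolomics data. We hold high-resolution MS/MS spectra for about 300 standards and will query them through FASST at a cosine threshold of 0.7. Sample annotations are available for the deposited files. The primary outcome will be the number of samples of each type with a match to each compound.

Search results will serve only as a candidate list, because the index scores simplified spectra and may admit more poor matches than visual checks could remove. Before joining annotations, we will recover every candidate's raw spectrum and exclude those we cannot obtain.

After one-to-one peak pairing within 0.02 Da, we will recompute cosine as Σ(aᵢbᵢ)/√(Σa² × Σb²) on uniformly scaled intensities. The numerator will cover pairs, and the denominator will cover both entire unfiltered spectra. Only candidates above 0.7 with at least three matched ions will contribute to the outcome. Retention will be reported per query.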